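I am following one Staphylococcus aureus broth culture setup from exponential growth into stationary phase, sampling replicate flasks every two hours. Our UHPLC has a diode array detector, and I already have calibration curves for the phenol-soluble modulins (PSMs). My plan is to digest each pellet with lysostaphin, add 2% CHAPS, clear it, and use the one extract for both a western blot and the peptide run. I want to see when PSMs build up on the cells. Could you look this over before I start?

Sharing an extract with the western means that your PSMs would come from lysed cells. That preparation recovers less PSM than a wash of unbroken cells, whichever chromatograph reads it. Released proteins or lipids may capture the peptides, although this has not been tested. Because biomass changes during growth, you also cannot assume a constant loss that would preserve the shape of your curve.

1. Take separate aliquots at every time point. Lyse one for the western, and pellet 5 ml for PSMs. Record the density and keep the medium for separate analysis, since it usually holds most of the peptide.
2. Give the intact pellet 10 minutes of vortexing in 300 µl of 6 M guanidine hydrochloride, followed by 5 minutes at about 20,000g. This is the change that matters most. Water or concentrated sodium chloride will not substitute.
3. Dry the supernatant, extract with 1 ml of 40% acetonitrile, and spin again. Dry 800 µl, reconstitute in 300 µl of water, and clarify.
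4. Adapt the conventional separation to your column. It uses a polymeric reversed phase at 1 ml/min, 0.1% trifluoroacetic acid, and detection at 215 nm, with about 32 minutes at 50% acetonitrile and an 18-minute ramp to 90%. Verify that PSMα1 and δ-toxin still separate.
5. Obtain masses from N-formylated standards and divide by the culture volume injected. For a 10 µl injection, that is 5 × 0.8 × 10/300, or 0.133 ml. Plot the values both per milliliter and relative to density.
6. Compare early and late washes with lysates by SDS-PAGE at equal cell equivalents. The washes should have fewer bands.

Evidence for the loss is limited, so measure it on a split pellet at both ends of the time course, setting the detector range on the wash. Your final curve will describe extractable surface PSM and leave the intracellular amount unknown.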